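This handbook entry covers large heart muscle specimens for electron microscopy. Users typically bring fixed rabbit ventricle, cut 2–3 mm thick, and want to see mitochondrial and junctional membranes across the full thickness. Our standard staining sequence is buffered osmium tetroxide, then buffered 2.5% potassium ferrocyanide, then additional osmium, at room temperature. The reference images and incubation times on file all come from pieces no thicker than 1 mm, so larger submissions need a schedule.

1. Use a matching validated protocol unabridged if available, because its steps work together.
2. Otherwise, confirm complete osmium penetration, then try ferrocyanide for 1.5, 6, 12, 18 and 24 hours, leaving later steps unchanged. Scaling by thickness squared is unreliable because this bath can withdraw osmium from the surface and eventually disintegrate tissue, while brief baths can leave gradients.
3. Inspect rim and core by electron microscopy, because safe times are disputed and derive from brain.
4. Keep the shortest duration giving clear membranes in both, since extra time risks stain loss.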